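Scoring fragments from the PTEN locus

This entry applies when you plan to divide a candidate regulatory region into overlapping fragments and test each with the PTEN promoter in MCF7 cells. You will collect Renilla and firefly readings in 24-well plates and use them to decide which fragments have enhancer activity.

The customary reporter ends in the SV40 polyadenylation site, and it can stay flat or fall with an enhancer that raises output from PTEN's weak proximal site.

1. Build both endings, each with and without the fragment, so that each has its own baseline. Replace the SV40 site completely with the proximal site and about 100 bp of surrounding sequence.
2. Match copy numbers by using 400 ng per 5,000 bp of plasmid. Add 100 ng firefly to control for delivery, and read at 24 hours.
3. Divide the normalized proximal fold change by the SV40 fold change. Values above one, beyond replicate scatter, reveal activity that SV40 misses.
4. Perturb the endogenous element and measure isoforms and total mRNA at rest and after 24 hours at pH 6.5, since resting cells may show almost nothing.

Why do the endings differ? The PTEN enhancer reduces read-through without altering stability or the start site. Better processing is the likely reason, with SV40 having little room to improve. Whether cleavage, elongation or termination is the target is unsettled, and it doesn't change the procedure. Complete all four steps before rejecting a fragment.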